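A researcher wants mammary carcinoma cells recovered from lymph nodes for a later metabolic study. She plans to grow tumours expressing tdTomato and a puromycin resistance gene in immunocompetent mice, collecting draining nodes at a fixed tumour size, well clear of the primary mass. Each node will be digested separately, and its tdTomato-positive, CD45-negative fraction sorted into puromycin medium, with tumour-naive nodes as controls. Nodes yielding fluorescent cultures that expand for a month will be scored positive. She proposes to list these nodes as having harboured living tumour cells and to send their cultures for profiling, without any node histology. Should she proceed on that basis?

The claim is only that these nodes contained living tumour cells, so I need to ask whether anything else could produce such a culture. Macrophages in a draining node take up tumour debris and fluorescent protein, and stromal cells might acquire some too. The CD45 gate removes most of the former. More decisively, borrowed protein would be degraded and diluted during division, so it could hardly sustain both fluorescence and puromycin resistance through a month of expansion.

Fusion with a host cell or stable transfer of tumour DNA could give heritable markers. However, either would have to yield a CD45-negative, resistant, persistently dividing cell, which seems a remote explanation beside ordinary carcinoma cells reaching a draining node. Accidental sampling of the primary is made unlikely by collecting well clear of it. Separate digestion limits mixing between nodes, and the tumour-naive controls should reveal routine carryover or host cells surviving selection.

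Immunocompetent mice may react against tdTomato or the resistance protein, favouring cells that have lost expression, and some real tumour cells will fail to grow after sorting. Those effects would cause missed nodes without undermining the positive ones she intends to list.

Would histology add something essential? It could distinguish an established deposit from a few cells in a sinus, but she isn't claiming established metastases. It would also consume tissue she needs, and outgrowth is the more direct evidence of viability. A month in culture will influence metabolism, but the material being profiled is still a population derived from nodal tumour cells, which is what she set out to recover.

I am fairly confident that the evidence supports her claim. She should proceed as planned, listing those nodes as having harboured living tumour cells and sending the cultures for profiling without histology.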